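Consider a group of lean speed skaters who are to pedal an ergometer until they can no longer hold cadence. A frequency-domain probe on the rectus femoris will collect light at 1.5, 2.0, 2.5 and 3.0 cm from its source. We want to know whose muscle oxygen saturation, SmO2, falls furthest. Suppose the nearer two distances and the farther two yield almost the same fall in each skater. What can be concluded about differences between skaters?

Begin with what the instrument calculates. It obtains absorption, and from that saturation, using the slopes of log amplitude and phase against distance. Leaving aside a known geometric factor, the amplitude slope between distances r1 and r2 is

slope = [ln A2 − ln A1] / (r2 − r1).

A thin absorber multiplies both amplitudes by the same factor, k. Since ln(kA2) − ln(kA1) = ln A2 − ln A1, it drops out. Millimetres of fat, however, occupy part of the volume sampled by both pairs, so this cancellation does not extend to them.

Now write each measured fall as some fraction of the true muscle fall, D:

near fall = a × D, and far fall = b × D.

Agreement tells us that a is close to b. It does not tell us that either is close to 1, or that they are the same in the next skater.

Indeed, in the rectus femoris of lean athletes cycling to exhaustion, the pairs agree while falls calculated from all distances are smaller in people with thicker fat. The likely explanation is that fat dilutes the change about equally at both pairs, although D itself may be smaller in those people because of sex, fitness or workload reached. Either way, the missing variable is thickness, and the procedure follows.

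1. Measure fat at every skater's probe site, for example with skinfold calipers.
2. Under a common protocol, compute F = SmO2 in light pedalling − SmO2 at exhaustion, using all distances.
3. Plot F against thickness t, keeping to the same sex and similar fitness where possible.
4. Fit F = c + m × t. An m near zero offers reassurance only with a tight confidence interval.
5. If F declines with t, first try matching skaters on t or adjusting for it, and inspect the differences left over.

Thickness therefore goes on the data sheet for every skater, ahead of any claim about whose muscle desaturates most.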